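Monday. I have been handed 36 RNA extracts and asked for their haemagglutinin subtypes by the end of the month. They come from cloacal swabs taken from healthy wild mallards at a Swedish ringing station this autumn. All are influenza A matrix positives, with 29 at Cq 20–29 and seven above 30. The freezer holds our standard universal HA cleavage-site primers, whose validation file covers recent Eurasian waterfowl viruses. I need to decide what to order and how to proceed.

Positives like these come from screening a conserved gene, which tells me roughly how much virus is present. Getting a subtype then depends on a second set of primers binding the much more variable HA, so I should ask which viruses those primers were built for.

The trouble comes when a pair validated mainly in birds is carried over to other lineages. With European pig swabs, most samples can fail even at low Cq, probably through mismatch. For those I would pool one short-amplicon pair per circulating swine lineage.

My swabs are from Swedish mallards, however, and the validation covers recent Eurasian waterfowl viruses. The primers are being used on their intended targets. I will use the standard pair, and I have nothing to redesign.

1. I will sort the extracts by Cq and begin with the 29 stronger ones, keeping the RNA cold.
2. I will set up the one-step RT-PCR with its validated concentrations and cycling conditions, including a known positive RNA, an extraction blank and a no-template control.
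3. I will check the products on a gel and purify bands of the expected size.
4. I will have both strands sequenced, trim the poor ends and look for overlapping peaks, since ducks can carry more than one subtype.
5. I will compare each consensus with avian references and report the subtype, passing any H5 or H7 result through our notification procedure. These fragments are too short for fine clade assignment.
6. I will then run the seven weaker extracts, recording any that yield nothing as influenza A positive but untyped.

I expect losses to fall mainly among the weak swabs. Should a strong one fail, I can amplify another segment to check its RNA. Today's order is just RT-PCR reagents, purification columns and sequencing reactions.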